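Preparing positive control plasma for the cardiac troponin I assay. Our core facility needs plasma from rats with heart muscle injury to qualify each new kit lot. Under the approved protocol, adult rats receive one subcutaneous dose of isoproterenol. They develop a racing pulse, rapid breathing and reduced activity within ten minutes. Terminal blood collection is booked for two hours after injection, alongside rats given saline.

Signs begin within minutes here. Bleeds at 24 and 48 hours are needed when illness takes days to appear, because markers can rise and fade unnoticed beforehand. These rats have no such interval.

1. Collect at two hours as booked, because rapid injury calls for sampling at one to three hours.
2. Bleed saline controls identically, avoiding cardiac puncture, which can itself release troponin.
3. Assay an aliquot before pooling. Timing varies among laboratories, so confirm that your plasma reads clearly above the controls.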